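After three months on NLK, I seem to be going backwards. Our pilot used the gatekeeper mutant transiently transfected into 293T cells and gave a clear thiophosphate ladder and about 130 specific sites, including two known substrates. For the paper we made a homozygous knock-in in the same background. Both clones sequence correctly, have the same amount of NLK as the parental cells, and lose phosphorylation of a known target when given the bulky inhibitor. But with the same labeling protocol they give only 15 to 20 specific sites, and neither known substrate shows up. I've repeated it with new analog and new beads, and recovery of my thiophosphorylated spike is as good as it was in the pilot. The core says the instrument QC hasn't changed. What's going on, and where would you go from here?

Most likely, endogenous NLK supplies far less activity than your transfection did. Your controls largely clear the capture and instrument, but inhibitor sensitivity doesn't guarantee efficient labeling. I'd express extra gatekeeper NLK in your clones.

1. Blot pilot and knock-in lysates together for NLK, then titrate the pilot plasmid into the knock-in. If the ladder returns only above endogenous levels, you have your answer.
2. If transfected NLK still labels better at matched expression, suspect lower activation of endogenous NLK and compare immunoprecipitates on a known substrate.
3. If you need endogenous labeling, try one scale-up with five to ten times more material, concentrating the NLK-rich fraction before labeling.

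I wouldn't spend longer than that. For discovery, use modest overexpression that recovers both known substrates, with a wild-type control. Extra kinase can label nonphysiological targets, so validate by phosphoproteomics in both untransfected clones and parental cells, with and without an hour of inhibitor. That gives your manuscript its endogenous evidence.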